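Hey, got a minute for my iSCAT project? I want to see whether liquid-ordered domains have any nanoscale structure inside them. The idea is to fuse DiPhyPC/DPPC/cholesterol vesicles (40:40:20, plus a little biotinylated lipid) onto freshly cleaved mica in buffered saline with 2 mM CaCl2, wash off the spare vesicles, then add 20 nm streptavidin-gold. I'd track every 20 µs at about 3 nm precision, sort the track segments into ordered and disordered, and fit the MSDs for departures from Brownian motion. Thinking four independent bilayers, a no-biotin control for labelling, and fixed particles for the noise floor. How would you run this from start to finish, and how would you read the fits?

I'd run it as planned. Fuse at roughly 55–60°C, wash, cool slowly, and label sparsely with near-monovalent gold. Check the no-biotin control, assign phases, discard boundary crossings, and fit MSD = 4Γt^α plus an offset for noise and blur, comparing across your four bilayers. An α near 1 means no resolvable hindrance, while reproducible short-lag subdiffusion only in ordered domains supports nanoscale structure, with the crossover giving its rough size.

Mica pinning is unlikely to fool you. The surface is atomically flat under a thin water layer, and gold added afterwards labels only the upper leaflet. Both phases also share that support, so Brownian motion in the disordered phase is your built-in check.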